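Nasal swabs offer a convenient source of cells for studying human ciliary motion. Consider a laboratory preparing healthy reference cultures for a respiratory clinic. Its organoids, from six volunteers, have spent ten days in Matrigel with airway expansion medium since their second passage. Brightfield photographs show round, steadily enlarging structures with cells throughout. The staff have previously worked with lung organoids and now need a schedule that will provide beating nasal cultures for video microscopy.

The telling feature is that the organoids have cells throughout. An airway organoid embedded in Matrigel normally directs its cilia into a central cavity. Lung organoids maintain this cavity during expansion and can go straight into differentiation medium. Most nasal organoids have little or none, and they may complete the same treatment with hardly any visible beating, probably because their cilia lack space. The lumen should therefore be enlarged first.

Begin after about ten days of expansion by recording the proportion of hollow organoids and their lumen sizes. This is day 0. Change to Advanced DMEM/F-12 supplemented solely with HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% each, and renew it on day 2. The medium must contain no growth factors, DAPT or other inhibitors. By day 4, both measurements should have risen.

Differentiation starts on day 4 in complete PneumaCult-ALI, including its supplements, heparin and hydrocortisone, with 10 µM DAPT. Replace this medium on alternate days. Between days 10 and 14, examine the border of each lumen at about 400×, where dense beating can develop in nearly every organoid. Cultures then remain stable for approximately two weeks, and measurements belong on a fixed day early in that period.

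Report beating organoids as a proportion of all organoids, since selected examples conceal poor differentiation. Verify ciliation by staining acetylated tubulin or by showing higher FOXJ1 and SNTN expression than in expansion cultures. Where motion is scarce, look for absent lumens before giving DAPT for longer.

This approach rests on qualitative observation, and experience differs among laboratories, so test it locally beside a direct switch. For persistently solid lines, that test may include other pretreatment durations, although none is validated. Any influence on beat frequency is unknown, which matters when establishing reference values.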